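A stained section of embryonic mouse brain can suggest that macrophages float in its cavities. In life, most cling to the walls. With no tissue enclosing them, they shift during preparation, possibly in rinses and transfers.

A hole in a section through an aerogel implant can equally suggest that the body absorbed it. However, this stiff, porous solid readily leaves the slide during staining, perhaps because it barely touches the adhesive. Both times, handling moves something poorly anchored, and the animal gets the credit.

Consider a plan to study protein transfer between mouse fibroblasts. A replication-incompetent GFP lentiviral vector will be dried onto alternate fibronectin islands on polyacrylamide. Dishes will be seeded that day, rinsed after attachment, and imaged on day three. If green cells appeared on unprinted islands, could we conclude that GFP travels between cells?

Here the poorly anchored objects are vector and freshly settled cells, and the rinse corresponds to slide processing. Either might be washed next door, imitating protein transfer, so the conclusion would not follow.

With HEK293 cells, rinsing before or after seeding can increase cross-contamination, by an untested mechanism, whereas undisturbed vector remains largely local. For fibroblasts this is only a suspicion. Compare rinsed and unrinsed dishes from one print run, scoring the green fraction on unprinted islands, which should be higher after rinsing if handling contributes. Seed the unrinsed dishes directly, rest them for 30 minutes at room temperature, and incubate without replacing the medium.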